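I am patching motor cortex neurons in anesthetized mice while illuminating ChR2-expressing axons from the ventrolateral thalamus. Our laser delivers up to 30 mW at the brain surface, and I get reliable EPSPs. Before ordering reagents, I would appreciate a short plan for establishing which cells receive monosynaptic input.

The usual slice recipe, tetrodotoxin (TTX) plus 4-aminopyridine, adds a convulsant you should not need. In vivo, brightly driven monosynaptic EPSPs survive TTX alone, whereas indirect ones vanish.

Record responses to 2 ms pulses at about 20 mW. Apply 1 mM TTX topically, since slice doses may spare deep neurons. Once current injection cannot elicit spikes, stimulate again and count persisting EPSPs as direct. Use pre-drug onsets from roughly 15 cells to set a latency cutoff, typically around 5 ms. If it separates the groups, classify subsequent cells without drugs, keeping illumination unchanged.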